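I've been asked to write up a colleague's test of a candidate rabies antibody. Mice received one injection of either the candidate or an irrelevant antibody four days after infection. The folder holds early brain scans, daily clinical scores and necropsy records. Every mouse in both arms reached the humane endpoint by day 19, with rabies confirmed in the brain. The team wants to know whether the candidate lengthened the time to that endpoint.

I'd worry if I were calling living mice cured after a few weeks. Following one dose, virus can rebound in two to three weeks and kill beyond two months, so survivors need months of watching. But every animal here already has a final outcome, and no late relapse can change my count. I'll draw Kaplan–Meier curves, run the usual log-rank test and report median times with their uncertainty. Results differ among labs, so I'll limit the conclusion to this regimen and recommend checking other dosing days directly.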